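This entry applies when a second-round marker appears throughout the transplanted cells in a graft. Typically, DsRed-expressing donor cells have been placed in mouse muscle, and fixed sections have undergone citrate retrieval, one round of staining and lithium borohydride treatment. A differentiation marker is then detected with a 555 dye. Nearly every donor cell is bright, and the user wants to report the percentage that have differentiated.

Move the marker to far-red before counting, and leave the red channel to DsRed in all rounds. DsRed overlaps 555 dyes and can persist through both boiling and borohydride, so an undifferentiated graft could appear wholly positive. Uniform cytoplasmic staining offers no reassurance, since the reporter looks the same. Record the existing donor cell results as undetermined. Staining in host cells may still be valid if the antibody is specific.

This persistence is known qualitatively from larval fish retina, and not every laboratory sees it. To check your grafts, image an unstained section, run the complete retrieval and bleaching sequence, and image it again at the exposure used for the marker. Compare it with identically treated reporter-free muscle. Release the red channel only if donor cells have become indistinguishable from background. Successful quenching of GFP does not answer this question.

After restaining, count cells only where the far-red signal is lost on omitting the primary. Cut that control from DsRed-grafted tissue, because ungrafted muscle cannot show leftover reporter.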